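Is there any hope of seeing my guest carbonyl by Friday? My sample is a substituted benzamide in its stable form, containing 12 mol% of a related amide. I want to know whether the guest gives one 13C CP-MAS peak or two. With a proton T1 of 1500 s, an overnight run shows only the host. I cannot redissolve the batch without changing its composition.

Try ball-milling a portion dry with 1.6 mol% anhydrous CuCl2 for 30 minutes at 30 Hz. Even without solvent, paramagnetic doping can reduce a T1 like yours to roughly a second and leave the polymorph intact. That offers some thirty times the sensitivity, far beyond what a few extra nights would buy. The evidence comes from just one system, so compare powder patterns before and afterwards, and mill fresh material more gently if they differ. Then remeasure T1 and wait 1.3 times that value between scans.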